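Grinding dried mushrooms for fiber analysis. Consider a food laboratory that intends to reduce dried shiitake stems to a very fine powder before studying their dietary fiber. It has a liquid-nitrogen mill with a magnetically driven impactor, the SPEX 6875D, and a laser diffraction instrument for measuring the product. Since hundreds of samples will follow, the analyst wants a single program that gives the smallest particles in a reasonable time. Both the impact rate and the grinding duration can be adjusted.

The rate should be settled before the duration, because time cannot be relied on to compensate for a poor rate. Dried ginseng shows why. In this mill, its particles are about half as large at 10 cycles per second (CPS) as at the maximum of 15, and prolonged grinding at 15 does not catch up. An analyst who varied only the timer would never discover the finer powder. Whether shiitake shares that optimum is unknown, so the laboratory needs a brief comparison.

Divide one batch of stems into equal weighed loads. Give each four 3-minute cycles at 8, 10, 12 or 15 CPS, running every rate at least twice in a shuffled sequence. Measure all the powders under the same conditions. Compare their surface-weighted means, D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ, and their 90th percentiles, which reflect the coarse remainder.

If the finest rate improves on the customary one by more than repeats differ, adopt it. If not, retain the customary rate. Then try shorter and longer runs at that setting, and make the shortest one that reaches the size plateau the routine program.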